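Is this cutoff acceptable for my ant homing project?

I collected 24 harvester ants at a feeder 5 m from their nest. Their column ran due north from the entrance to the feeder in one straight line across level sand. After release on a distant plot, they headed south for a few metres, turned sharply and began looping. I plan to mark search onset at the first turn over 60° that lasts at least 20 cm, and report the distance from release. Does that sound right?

Yes, that criterion suits your experiment. A first turn becomes ambiguous when ants have reached the food by a bent route. They may then swing onto the bearing of the next homeward leg, sometimes long before the corner was due, and you need their subsequent headings to tell this from search. Your column ran in one straight line, so there is no further leg for them to take up.

Go ahead and locate the first qualifying turn in each track. With release as the origin and the turn at (x, y), the distance to search onset is √(x² + y²). Report its mean and confidence interval, both in metres and as a fraction of the 5 m route. Summarise the initial headings with a circular mean and a Rayleigh test, and see whether their 95% confidence interval includes south.

Runs shorter than 5 m are no reason to change the rule, as trail-following ants may stop short when taken off their trail. Just state your thresholds and apply them to every ant.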